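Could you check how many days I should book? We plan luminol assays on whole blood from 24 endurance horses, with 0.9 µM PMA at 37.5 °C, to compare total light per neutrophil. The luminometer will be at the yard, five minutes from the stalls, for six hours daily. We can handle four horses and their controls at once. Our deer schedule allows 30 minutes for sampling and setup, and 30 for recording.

The usual concern with yard work is ageing blood, but with the instrument so close you can easily start within 30 minutes of each draw.

I am more interested in the recording slot, which was sized for a different animal. Whenever a fast system sets the allowance, a slower one is stopped partway, and its unfinished response is taken for a small one. People who alter RNA splicing with morpholinos meet this on moving from flat cultures to lab-grown retina. The effect can build for weeks, so their habitual early measurement makes a good reagent look useless.

Your deer slot suggests six batches in one day. It would also give you 24 rising curves, with totals that are too low and that penalise the slowest horses most.

Deer peak at 10–15 minutes, whereas horse blood under your conditions peaks at around 50–60. The cause is unknown, but you need readings every 5 minutes for at least 90. With setup, that makes two hours per batch, so three batches, or twelve horses, per day. Book two full days, and bleed each batch just before its run. Since the timing is only a starting estimate, pilot a few horses beforehand, and add a third day if their curves need longer to turn downward.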